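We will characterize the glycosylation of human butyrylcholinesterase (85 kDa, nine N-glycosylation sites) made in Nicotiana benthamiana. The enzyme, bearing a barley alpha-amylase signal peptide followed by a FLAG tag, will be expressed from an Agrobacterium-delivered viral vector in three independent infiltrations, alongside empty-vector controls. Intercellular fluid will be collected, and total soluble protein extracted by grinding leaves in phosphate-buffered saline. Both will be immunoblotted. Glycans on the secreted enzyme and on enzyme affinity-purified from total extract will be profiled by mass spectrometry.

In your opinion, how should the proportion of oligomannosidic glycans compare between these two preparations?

Let's follow the enzyme from synthesis. The signal peptide takes it into the endoplasmic reticulum, where its glycans start out oligomannosidic. Molecules that cross the Golgi have most of those converted to complex forms, typically carrying xylose and core fucose. Intercellular fluid samples these finished molecules, whereas grinding also releases everything still folding or held inside, probably a substantial pool for this large, strongly expressed, oligomerising protein.

Could FLAG itself cause retention? A short hydrophilic tag is unlikely to disrupt folding much, and it isn't a retention signal. Both preparations also come from the same construct, so changing the amount secreted would alter the size of the gap without reversing it.

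Now we follow the extract onto the resin. If we use anti-FLAG, we recover only molecules that still carry the tag, and apoplastic proteases can remove exposed tags. Secreted enzyme could then be left in the flow-through, enriching our preparation for the intracellular pool. That effect could be large, but it would widen the expected difference. We can check by blotting the fluid and flow-through with both anti-FLAG and anti-butyrylcholinesterase.

So we should expect a clearly higher oligomannosidic proportion in the enzyme purified from total extract, possibly a majority, while the secreted enzyme should carry mainly complex glycans, with some trimmed paucimannosidic forms and little oligomannose. We should treat the purified profile as representing the whole leaf's enzyme only if those blots show that the secreted form was captured too.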